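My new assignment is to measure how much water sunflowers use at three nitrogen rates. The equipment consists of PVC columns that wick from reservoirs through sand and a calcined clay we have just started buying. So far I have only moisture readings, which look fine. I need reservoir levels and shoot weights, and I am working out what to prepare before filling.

Water use reflects whatever the container and medium do to the plant. Unlined PVC can stunt wick-watered soybean and keep its roots shallow, so I will put open-bottomed polyethylene sleeves in all columns, borders included, although I need no roots. Whether sunflower reacts similarly is uncertain. I would omit sleeves only after comparing shoot mass and rooting depth in replicated lined and bare columns. I will also take some sunflowers to maturity in the new clay first, since a product that wicks properly can still cause necrosis or early death.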